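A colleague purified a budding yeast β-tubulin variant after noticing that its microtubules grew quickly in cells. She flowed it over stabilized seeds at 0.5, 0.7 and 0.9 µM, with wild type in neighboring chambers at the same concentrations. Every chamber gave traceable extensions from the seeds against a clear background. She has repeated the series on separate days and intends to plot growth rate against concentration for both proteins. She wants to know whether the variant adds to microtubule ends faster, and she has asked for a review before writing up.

Her design is sound, and she should analyze the data she has.

A variant that grows quickly in cells deserves a moment's thought, because seeded assays work only within a concentration window. Too little tubulin leaves the seeds bare, while too much assembles or aggregates in solution. A mutation that strongly favors assembly can move that window below the wild-type range. When that happens, one dilutes the pure mutant well below the usual concentrations. If nothing works, one compares a 1:1 blend with wild type at equal totals, chosen so that the wild-type half could not grow alone.

Here, however, the pure variant gave traceable growth against a clear background at all three concentrations. It is already within its window, so neither further dilution nor blending is needed. She can proceed as follows.

1. Measure each growth episode as the change in length divided by elapsed time, using the same tracing rules for both proteins.
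2. Average the rates for each protein, concentration and day. Treat the days as the independent repeats, since microtubules in one chamber share a reaction mixture.
3. Fit each series to v = kC − b, where v is growth rate and C is tubulin concentration.
4. Divide the variant's slope k by the wild-type slope to obtain the relative apparent on-rate, and report its variation across days.
5. Compare the rates directly at 0.5, 0.7 and 0.9 µM.
6. If she reports b/k, label it an apparent critical concentration. It is a long extrapolation and should not guide future loading.

Any spare protein is best spent on another independent repeat. If the two proteins turn out to behave alike, she should report that, along with the uncertainty. A substitution can speed growth in cells and still leave purified tubulin growing like wild type.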